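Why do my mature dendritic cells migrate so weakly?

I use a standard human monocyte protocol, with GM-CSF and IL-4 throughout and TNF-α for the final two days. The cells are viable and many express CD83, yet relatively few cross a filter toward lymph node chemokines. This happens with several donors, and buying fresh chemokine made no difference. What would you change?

The usual first move is to add PGE₂ or switch to a stronger stimulus. That overlooks a brake already in your medium: IL-4 is needed for differentiation, but it counteracts maturation by TNF-α. Leaving it in can cost half or more of surface CCR7, along with some migration and T cell stimulation, while many cells still stain for CD83.

Take it out completely before adding TNF-α. Simply omitting it from the last feed is unlikely to work, as CCR7 responds to as little as 1 ng/mL. Centrifuge the whole culture, floating cells included, and rinse the pellet two or three times with a full tube of cytokine-free RPMI. Replate in RPMI with 10% serum plus 1000 U/mL GM-CSF and 20 ng/mL TNF-α. The cells keep their viability and identity over the following 48 hours.

This advice rests on narrow in vitro evidence, and donors vary. At first, mature each donor's cells both ways and compare CCR7 and migration above each condition's own background. Whether withdrawal matches the effect of adding PGE₂ is unknown.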